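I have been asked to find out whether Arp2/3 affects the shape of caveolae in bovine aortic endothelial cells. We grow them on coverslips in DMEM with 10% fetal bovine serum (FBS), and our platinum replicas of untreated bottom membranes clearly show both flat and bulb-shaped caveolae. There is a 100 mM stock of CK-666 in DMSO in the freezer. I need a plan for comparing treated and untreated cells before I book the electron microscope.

I could add the drug to the growth medium, but abundant branched actin survives CK-666 in 2–10% serum. Unchanged caveolae might then mean only that their actin was still there. I need to lower the serum and see for myself that the branches have gone.

I will move attached cells into DMEM with 0.1% FBS for about 18 hours. They then get 4 hours at 37°C, without added CO₂, in L-15 with 0.1% FBS and 200 µM CK-666, which is 4 µL of stock per 2 mL. Starvation could alter caveolae itself, so my main control gets identical media with 0.2% DMSO. A third group stays in 10% FBS.

Branches return within 30 seconds in warm, drug-free medium with serum, so the coverslips must go straight into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. I will unroof with one second of sonication, fix immediately in 2% glutaraldehyde and make replicas.

Before looking at shape, I will score the fraction of caveolae touching branched actin in all three groups. This regimen comes from work on clathrin lattices, so I will score those too. Controls should keep their networks, and most treated lattices should have none, although unbranched filaments will remain. A retracted cell edge is not enough. If branches are still common, a negative result is inconclusive.

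Only then will I compare caveolar shapes and areas with the starved control, checking in intact cells any change that fluorescence can resolve. For reversibility, I will switch both drug and vehicle groups into warm L-15 with 10% FBS and unroof coverslips every 30 seconds.

Rods, probably of actin and cofilin, may signal stress. If cells detach, I will skip the overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they cannot bear low serum at all, I will keep the serum and report partial inhibition.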